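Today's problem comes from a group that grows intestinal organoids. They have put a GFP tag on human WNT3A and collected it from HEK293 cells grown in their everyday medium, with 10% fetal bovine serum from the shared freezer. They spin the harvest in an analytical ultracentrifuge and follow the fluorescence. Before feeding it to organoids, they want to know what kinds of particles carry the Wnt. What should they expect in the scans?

The sedimentation profile of Wnt3a depends on what happened to the serum before it ever met the cells. Serum supplies the carrier afamin, and routine inactivation at 56 °C impairs its ability to form a complex with Wnt3a. So the words "10% serum" cannot justify predicting mostly carrier-bound protein. Ask whether those freezer aliquots were heated.

If they were, predict a weak afamin complex near 7 S, with most Wnt in high-molecular-weight assemblies from about 9.6 S upward. Even intact afamin leaves roughly half the signal in those assemblies.

These expectations come mainly from mouse Wnt3a in L cells, so our group must test them. They should condition medium with one serum lot three ways: unheated, heated, and heated with purified afamin added. Then they subtract the background from nonexpressing cells and compare peak areas, looking for loss and recovery at 7 S.

Would a harvest rich in large particles be useless? Probably not, because they appear to stay active, and Wnt-binding proteins can take them apart. Measure reporter activity per unit of GFP before discarding anything.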